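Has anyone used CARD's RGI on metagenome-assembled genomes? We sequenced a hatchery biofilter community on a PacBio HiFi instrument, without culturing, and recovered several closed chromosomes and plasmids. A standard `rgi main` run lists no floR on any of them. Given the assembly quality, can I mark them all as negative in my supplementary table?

Not yet, because closed sequences face the same bitscore cutoff as drafts. It can be tight enough to classify a whole floR protein with 99% identity as Loose, which standard output omits.

Add `--include_loose` and look for hits with at least 80% identity and 80–120% of reference length, aligned nearly end to end. These are untested starting points, so inspect near misses too. Screen the same sequences with ResFinder, keep inexact matches, and resolve conflicts by alignment. Label the remaining negatives "not detected", with versions and thresholds. That verdict covers only the sequences you recovered.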